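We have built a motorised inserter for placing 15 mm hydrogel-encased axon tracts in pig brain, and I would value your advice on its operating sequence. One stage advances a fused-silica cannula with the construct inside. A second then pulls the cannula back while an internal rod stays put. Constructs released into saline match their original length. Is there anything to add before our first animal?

Add a step that keeps the cannula closed until it reaches depth. Unlike saline, brain can wedge into the opening and compress the tract against your rod. Fit a snug, sterile polymer sheath with a heat-sealed end, trimmed to 0.5 mm and cut axially three times. Advance, lock the cannula, pull the sheath back to burst it, then run your retraction with the rod fixed. The track will be wider, and support is limited to qualitative rat work, so tune tearing in gel and confirm graft architecture immediately after implantation.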